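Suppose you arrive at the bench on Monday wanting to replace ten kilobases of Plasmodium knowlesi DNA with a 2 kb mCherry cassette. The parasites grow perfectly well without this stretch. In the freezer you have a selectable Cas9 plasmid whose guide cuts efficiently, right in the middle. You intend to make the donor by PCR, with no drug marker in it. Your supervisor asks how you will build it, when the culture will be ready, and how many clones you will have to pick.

If you trained on mammalian cells, you probably want two guides or hundreds of clones. But Plasmodium lacks canonical end joining, so a cut parasite generally repairs from your donor or dies. That is probably why the edited share of survivors falls so gently with distance. Even rare repair can rival the few parasites that escape cutting.

First, keep your one guide, and confirm that neither arm is more than 5 kb from the cut.

Second, and this matters most, make each arm at least 800 bp. Next to a cut, you would barely notice the difference between 400 and 800. Five kilobases out, it takes you from something like one in seven edited to something like one in two. So spend your effort on the arms before you clone another guide.

Third, fuse the arms to the cassette one at a time with nested primers. Your product is 3.6 kb, which is fine. Above about 6 kb, build a plasmid, because assembly yield falls with length.

Fourth, transfect, select, and allow two to three weeks to reach 1% parasitaemia.

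Fifth, count the fraction of recovered parasites that are red, and call it p. Don't count early, when unintegrated donor also glows. Neither a junction band nor the speed of recovery gives you p.

Sixth, screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. At one half, that rounds up to five, so pick eight to twelve for spares.

Finally, test each clone for both junctions and loss of the old sequence, since wild type lingers in the culture.

The evidence behind these expectations is narrow, so trust your own count. An edit that slows growth will probably be rarer and may need earlier cloning. And don't assume the numbers hold beyond 5 kb, or in P. falciparum, which transfects much less efficiently.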